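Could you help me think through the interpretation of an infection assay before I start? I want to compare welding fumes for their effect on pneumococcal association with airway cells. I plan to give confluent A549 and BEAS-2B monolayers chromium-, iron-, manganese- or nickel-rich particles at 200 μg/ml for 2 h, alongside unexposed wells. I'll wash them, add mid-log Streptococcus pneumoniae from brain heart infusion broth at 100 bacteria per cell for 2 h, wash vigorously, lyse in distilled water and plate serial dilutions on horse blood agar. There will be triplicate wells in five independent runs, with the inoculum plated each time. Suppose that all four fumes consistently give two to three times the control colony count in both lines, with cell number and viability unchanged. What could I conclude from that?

The first alternative I'd consider is that leftover metal, especially iron, feeds the bacteria. Pneumococci double in roughly 30–60 minutes under good conditions, allowing two to four doublings in your assay. A two- to threefold increase would need an extra 1–1.6 doublings, which is a substantial acceleration. Yet washing removes most dissolved metal, and mid-log bacteria from rich broth arrive well supplied and have modest iron needs. Similar benefits from four differently composed fumes would also be surprising, although all may contain some iron. Growth is therefore unlikely to explain most of the effect, and plating the supernatant at two hours would check it cheaply.

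Retained particles could also offer extra binding sites. Your dose supplies roughly 50–100 μg per square centimetre, and some will survive washing. To explain the result, these particles would have to hold one to two times as many bacteria as the whole control monolayer, through vigorous washing. That is less likely than a cellular response, but it matters if you later claim a particular receptor. Saturation is no great concern, since usually only a small fraction of the inoculum attaches, and it would tend to shrink the difference.

You could conclude that all four fumes, at this dose, increase viable pneumococcal association with both airway cell lines two- to threefold, most likely through increased adhesion. The count includes both attached and internalised bacteria, so a claim about entry would need an antibiotic protection assay. The result would not single out any metal as responsible.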